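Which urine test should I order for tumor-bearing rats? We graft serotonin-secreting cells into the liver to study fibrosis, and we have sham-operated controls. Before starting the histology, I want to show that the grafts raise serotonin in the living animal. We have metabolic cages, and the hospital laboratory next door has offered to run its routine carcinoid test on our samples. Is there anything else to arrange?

**Best answer:** Ask for serotonin itself as well. The hospital test measures the metabolite 5-HIAA, which in mice with such tumors can look almost normal even as the right heart valves thicken. Urinary serotonin can rise severalfold in those same animals. Clearance by glucuronidation might explain the gap, but that is unproven.

The mouse evidence is thin, laboratories disagree, and rats may behave differently, so try both analytes in a few grafted and sham rats before committing.

Collect each rat's urine for 24 hours and freeze it promptly. After thawing, spin it at 2,000 × g for ten minutes at 4°C and acidify to pH 2–3. Have unconjugated serotonin measured by HPLC with electrochemical detection or by LC-MS/MS, first confirming that the assay can quantify it in sham urine. Get creatinine from the same sample and compute ln[serotonin (nmol/L) ÷ creatinine (mmol/L)].

Choose whichever marker separates your pilot groups, then confirm it in the main cohort. A flat hospital result alone would not show that your grafts are inactive.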